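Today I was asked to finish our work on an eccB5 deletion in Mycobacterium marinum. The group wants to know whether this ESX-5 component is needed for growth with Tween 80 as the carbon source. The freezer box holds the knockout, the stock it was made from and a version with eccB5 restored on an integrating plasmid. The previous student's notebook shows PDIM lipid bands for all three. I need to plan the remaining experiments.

First I should ask why this knockout is alive. ESX-5 core genes are normally essential, but become dispensable when the outer membrane leaks, so picking a survivor may have meant picking an envelope defect. The PDIM bands address just one cause. Evidence for other causes is thin and their frequency is unknown, so I will measure the barrier in these stocks.

1. I will grow the exact parent, knockout and complement together, adding a PDIM-deficient or MspA-expressing control if I can get one. The complement matters most, because it restores the gene while retaining the background.
2. At OD600 1.0, I will dilute each culture tenfold into 0.5% agar held at 37°C and overlay 10 ml per 7H10 plate, making at least three plates per strain.
3. Each plate gets a disc with 200 µg ampicillin and 25 µg clavulanic acid. The latter disables the native beta-lactamase, and both must reach the periplasm.
4. I will incubate at 30°C until the lawns are continuous, then calculate zone areas as π × (diameter/2)². With no established cutoff, my yardsticks are replicate scatter and the leaky control.

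If knockout and complement are both hypersensitive, I will check that PE_PGRS secretion has returned, to exclude failed complementation. If it has, a background defect is likely despite the PDIM. I could then claim only those Tween phenotypes that complementation reverses, and only for this background, where leakage might hide an uptake defect.

If both match the parent, they pass, but I must verify that eccB5 is really inactive, and other mutations remain possible. If only the knockout is hypersensitive, the gene itself is implicated, which would surprise me.

Slow growth and peptidoglycan changes can also affect zones, so I will follow up anything borderline with ethidium bromide uptake. Should we remake the knockout using MspA, its comparison parent must express MspA too.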